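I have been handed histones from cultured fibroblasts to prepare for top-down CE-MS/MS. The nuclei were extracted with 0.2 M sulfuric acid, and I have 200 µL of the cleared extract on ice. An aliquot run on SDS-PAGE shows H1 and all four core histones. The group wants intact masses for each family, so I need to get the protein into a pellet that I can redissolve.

Acetone precipitation is the obvious first choice. It causes trouble for histones eluted from gels into basic SDS buffer, where H1 can disappear and +98 Da satellites can form even on ice. There I would precipitate with about 25% trichloroacetic acid. But my sample is in sulfuric acid, and only the aliquot met SDS, so those conditions are absent. I will add cold acetone as usual, leave the tube overnight at −20 °C, spin, wash and air-dry the pellet, and dissolve it in water.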